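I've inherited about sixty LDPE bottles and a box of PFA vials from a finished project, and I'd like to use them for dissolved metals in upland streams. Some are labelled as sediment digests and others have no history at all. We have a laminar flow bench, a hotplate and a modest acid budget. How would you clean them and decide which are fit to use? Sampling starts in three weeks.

I'd clean all the PFA, retire the digest LDPE, and keep unknown bottles only if unstained and unscratched.

- In week one, soak everything overnight in detergent and rinse. Soak the LDPE in 10% HCl for a week, reusing one bath to save acid. Separately, heat the PFA in 1:1 nitric acid at 80 °C for two days in a fume hood, since a laminar bench won't protect you.
- In week two, rinse five times with ultrapure water in the laminar bench. Number everything, fill with 1% high-purity nitric acid and leave for three days.
- In week three, analyse every leachate, accepting containers below a tenth of your lowest expected concentrations, especially for zinc and lead.

Book the ICP-MS now. Reclean failed PFA, but replace failed LDPE. If testing costs more than new bottles, buy new and wash those.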